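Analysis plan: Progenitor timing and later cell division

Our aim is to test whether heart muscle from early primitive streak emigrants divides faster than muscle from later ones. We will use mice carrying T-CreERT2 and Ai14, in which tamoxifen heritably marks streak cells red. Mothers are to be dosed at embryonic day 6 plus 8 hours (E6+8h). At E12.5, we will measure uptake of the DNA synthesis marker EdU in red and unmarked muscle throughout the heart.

Colour will not define the early and late groups. In this cross, E6+8h treatment leaves about two thirds of the early-derived ventricular muscle unmarked while marking most of the later-derived atrial and outflow muscle. Comparing red with unmarked cells would therefore misassign much of the heart.

We will give separate litters tamoxifen at E6+8h, E6+21h, E7, E7+7h or E7+11h and classify regions as earlier when their label drops out sooner. EdU uptake will then be compared between those regions, counting all muscle regardless of colour, and reported as a regional association with departure order.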